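When has an enzyme really stopped? A protease held for hours in strong denaturant, to label it with heavy water, can still cut itself. Possibly the last active molecules digest those already unfolded. Expected peptides are then missing from the analysis.

Cold is no guarantee either. Phosphate-free troponin, a regulatory protein, can end up carrying phosphate when soaked into permeabilised heart muscle overnight with ATP at 4°C, probably because the tissue retains kinases. In both cases, a supposedly quiet incubation alters the sample.

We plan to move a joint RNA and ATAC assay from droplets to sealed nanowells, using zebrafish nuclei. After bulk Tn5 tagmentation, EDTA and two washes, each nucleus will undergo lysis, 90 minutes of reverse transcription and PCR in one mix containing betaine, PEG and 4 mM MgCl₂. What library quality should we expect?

Tn5 is our presumed inactive enzyme, and reverse transcription gives it both time and magnesium. It may cut released DNA, while leftover adapters prime unwanted products. We should suspect good RNA alongside noisy ATAC data, easily blamed on the fish nuclei.

In droplets, going from 2 to 4 mM MgCl₂ gains RNA but reduces the fraction of ATAC reads in peaks. Including 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter-complementary oligonucleotide largely reverses that loss. Nanowells need their own check, so split one preparation among 2 mM, 4 mM alone, and 4 mM with decoy, blocker or both. At equal depth, look for a mix combining the 2 mM peak fraction with the 4 mM RNA yield.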